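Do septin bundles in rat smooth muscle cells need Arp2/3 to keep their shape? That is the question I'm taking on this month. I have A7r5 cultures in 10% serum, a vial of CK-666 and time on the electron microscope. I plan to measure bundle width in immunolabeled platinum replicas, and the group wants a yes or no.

Most people would pipette the drug straight into the culture. With that much serum, branched actin can remain abundant, so normal bundles wouldn't justify a no. I'll borrow conditions that work at clathrin coats in HeLa, PtK2 and U2OS: about 18 hours of starvation, then 4 hours with 200 µM CK-666, all at 0.1% serum. DMSO controls get starved alongside. Since this may not carry over to muscle septins, I'll count what share of bundles still contact branched filaments. I'll answer no only if widths hold after most branching has disappeared.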